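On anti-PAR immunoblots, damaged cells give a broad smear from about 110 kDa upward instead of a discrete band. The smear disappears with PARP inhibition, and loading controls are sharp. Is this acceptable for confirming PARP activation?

Yes, that is what PARP activation should look like. PAR chains vary in length and branching and are attached to many proteins, so they run as a smear. The main acceptor is PARP1 itself, at about 113 kDa, which explains why the signal starts there and extends upward. Loss with the inhibitor shows that it depends on PARP activity, and sharp loading controls argue against degradation or a bad gel.

For the figure and quantification:

- Show untreated, damaged and damaged plus inhibitor samples on the same membrane, ideally from three independent experiments.
- Integrate the same region in every lane, from about 110 kDa to the top, using an unsaturated exposure. Subtract background and normalize to total protein or your loading control.
- Keep harvest timing consistent, since PAR turns over within minutes. PARP and PARG inhibitors in the lysis buffer prevent synthesis and loss during extraction.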